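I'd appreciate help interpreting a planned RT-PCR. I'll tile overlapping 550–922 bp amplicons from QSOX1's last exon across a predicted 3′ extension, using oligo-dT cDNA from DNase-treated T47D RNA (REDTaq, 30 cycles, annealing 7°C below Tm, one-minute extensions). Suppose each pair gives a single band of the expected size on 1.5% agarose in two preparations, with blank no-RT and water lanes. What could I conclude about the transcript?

Each band would show that its two primer sites lie on one template. With DNase treatment and blank no-RT and water lanes, that template is very unlikely to be genomic DNA or carried-over product. Your most informative amplicon is the one crossing the annotated 3′ end, because it physically joins known QSOX1 sequence to the extension.

Could the primers be amplifying unrelated cDNAs? Annealing 7°C below Tm is mildly permissive, but a false product needs two suitably oriented sites at just the expected spacing. To mislead you overall, that coincidence would have to recur for different pairs across the region, without extra bands. That is very unlikely with primers in unique sequence.

The template could also be something other than one long mature mRNA. Oligo-dT can prime at internal A-rich stretches in unprocessed readthrough RNA, and these PCRs do not distinguish strands or separate overlapping transcripts. However, RNA downstream of a used cleavage site is usually short-lived, and an independent transcript would have to cover both the last exon boundary and the predicted extension. Neither is excluded, but an unbroken series of clear products at 30 cycles is more simply explained by use of a downstream polyadenylation site.

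You could conclude that the region is transcribed in T47D cells and is contiguous with last-exon sequence, which is good evidence for a QSOX1 transcript with an extended 3′ UTR, probably reaching at least your most distal primer. The tiles would not establish its exact end, its abundance or which upstream splice form carries it, and full-length continuity remains an inference from the overlaps. Sequencing the boundary product would confirm its identity. If you want to define the complete isoform, use 3′ RACE for the end and long-range PCR from an upstream exon for linkage.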